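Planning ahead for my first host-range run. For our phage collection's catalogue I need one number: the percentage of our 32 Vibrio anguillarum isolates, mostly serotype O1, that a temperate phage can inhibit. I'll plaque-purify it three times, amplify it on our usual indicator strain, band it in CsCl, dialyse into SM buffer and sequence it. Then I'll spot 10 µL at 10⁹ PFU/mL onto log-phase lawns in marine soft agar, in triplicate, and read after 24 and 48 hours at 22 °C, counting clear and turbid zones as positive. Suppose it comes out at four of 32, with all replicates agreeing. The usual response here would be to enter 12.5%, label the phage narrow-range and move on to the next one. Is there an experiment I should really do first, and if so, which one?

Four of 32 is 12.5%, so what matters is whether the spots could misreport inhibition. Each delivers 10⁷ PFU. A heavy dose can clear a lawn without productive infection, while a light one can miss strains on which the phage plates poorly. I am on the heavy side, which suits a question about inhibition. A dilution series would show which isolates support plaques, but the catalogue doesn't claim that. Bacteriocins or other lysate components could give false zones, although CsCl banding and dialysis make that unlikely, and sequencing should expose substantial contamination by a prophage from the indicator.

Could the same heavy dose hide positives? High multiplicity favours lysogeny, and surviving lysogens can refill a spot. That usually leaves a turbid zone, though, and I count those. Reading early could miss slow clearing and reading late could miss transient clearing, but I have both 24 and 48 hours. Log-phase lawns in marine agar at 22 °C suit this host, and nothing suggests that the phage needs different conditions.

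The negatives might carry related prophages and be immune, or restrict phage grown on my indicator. Would someone who took this phage from the collection and grew it on their own strain get my number? A catalogue label implies that they would. Yet I chose the indicator for convenience, and every particle I test will have been made in it. My agreeing replicates show that this stock behaves consistently, while leaving that choice untested.

I can see from this that the number might depend on the host, but not whether it would move by one isolate or twenty. It took experiments to show that the change can be severalfold, enough for a phage that looks narrow from one host to inhibit most of a panel from another. Purification does not remove the difference, and the genome can be unchanged. That knowledge covers few hosts and the cause is unsettled, so I can't apply a correction factor.

I would first grow the phage on a second permissive strain, looking among my positives for one that gives plaques. After the same purification and sequencing, I would spot the new and original stocks together across all 32 isolates, at 10 µL and 10⁹ PFU/mL in triplicate. The catalogue would then give each percentage with the strain that produced the stock, in place of an unqualified narrow-range label.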